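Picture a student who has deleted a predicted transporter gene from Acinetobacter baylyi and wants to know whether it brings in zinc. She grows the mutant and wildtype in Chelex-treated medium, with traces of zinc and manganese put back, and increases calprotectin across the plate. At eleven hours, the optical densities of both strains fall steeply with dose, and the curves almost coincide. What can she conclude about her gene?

She can conclude very little yet. Calprotectin withholds manganese too, and no zinc transporter cures manganese starvation, so wildtype may be sinking along with the mutant. She should repeat the main titration with 25 µM manganese and no added zinc. Even 400 µg/mL calprotectin holds only about 17 µM manganese, leaving zinc as the sole shortage. An uptake mutant should now fall behind, then recover when also given 25 µM zinc. Laboratories have had mixed results with this, so try a small plate with your own strains first.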